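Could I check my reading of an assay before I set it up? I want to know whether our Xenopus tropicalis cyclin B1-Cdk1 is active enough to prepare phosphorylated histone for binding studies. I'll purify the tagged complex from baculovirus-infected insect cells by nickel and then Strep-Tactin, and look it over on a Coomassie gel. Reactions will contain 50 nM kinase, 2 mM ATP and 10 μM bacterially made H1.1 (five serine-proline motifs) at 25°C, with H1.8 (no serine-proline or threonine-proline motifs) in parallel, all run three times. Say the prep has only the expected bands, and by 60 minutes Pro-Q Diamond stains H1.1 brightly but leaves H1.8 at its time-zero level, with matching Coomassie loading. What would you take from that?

Pro-Q Diamond reports phosphate, and bacterially made histone should start with essentially none, so a bright H1.1 band at matched loading means phosphate was added during the reaction. H1.8 staying at its starting level tells me that the stain isn't simply picking up a basic protein and that the activity is selective.

The thing I'd ask is whose activity it is. Insect cells have their own kinases, and linker histones are good substrates for several of them. Could one have come along? It would have to survive both nickel and Strep-Tactin and remain invisible on Coomassie. That puts it at roughly a few percent of your complex at most, or around a nanomolar in the reaction, facing 10 μM histone. A very active enzyme at that level could add some phosphate, so purity alone doesn't quite settle it.

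But then I look at H1.8. Kinases that favour basic sequences, such as PKA or PKC, would be expected to find sites in that lysine-rich protein too. Your activity modifies the histone with five serine-proline motifs and spares the one with none, just as Cdk1 should. The contaminant would therefore need to be proline-directed as well, and to outwork a large excess of a complex whose classic substrate is H1. That is too much to ask when the obvious enzyme is right there in the tube.

Are the amounts sensible? Filling every site takes 50 μM phosphate, so 2 mM ATP is ample. It also means 1,000 turnovers per kinase, or about 0.3 per second over an hour, which is reasonable for Cdk1, although brightness alone won't tell you that all five sites are filled.

I'd take it that your cyclin B1-Cdk1 is active, has the expected specificity and is suitable for preparing phosphorylated H1.1 under these conditions. Go ahead as planned.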